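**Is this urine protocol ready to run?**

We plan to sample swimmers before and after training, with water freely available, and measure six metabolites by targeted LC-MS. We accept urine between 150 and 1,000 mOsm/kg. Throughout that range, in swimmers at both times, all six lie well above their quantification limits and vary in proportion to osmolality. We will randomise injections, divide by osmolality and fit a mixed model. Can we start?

**Best answer**

A denominator that shifts between sampling times is worth a pause, because it manufactures changes in any numerator that doesn't scale with it. In urine, noise, filled-in constants and compounds that don't dilute all seem to rise once people drink.

For that to happen, one of your analytes would have to hit a floor or stop following dilution. Yours remain measurable and proportional across the whole accepted range, at both times. Those are exactly the conditions under which division removes the effect of water.

You can start. Divide each concentration in µmol/L by osmolality in mOsm/kg, giving approximately µmol/mOsm, and model the logarithms with swimmer as a random effect.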